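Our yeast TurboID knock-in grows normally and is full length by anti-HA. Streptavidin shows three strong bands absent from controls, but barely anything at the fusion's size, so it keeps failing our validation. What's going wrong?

Probably nothing is wrong with the strain, and the validation rule is what needs changing. Three strong bands absent from controls suggest that the ligase is active and labeling neighbors. The fusion is usually the strongest band, but a bait that accepts biotin poorly, perhaps for lack of accessible lysines, can stay faint even with the ligase attached. A scarce bait can also give a faint band while labeling more abundant partners well. Normal growth and a full-length HA band are both reassuring.

How firmly you can say that depends on the controls. An untagged strain shows that the bands need TurboID, whereas free TurboID in the same compartment, at a similar level, shows that they need your bait. Add that strain if you haven't already.

The quickest check is one streptavidin pulldown. Label with 50 µM biotin for one to three hours, lyse under denaturing conditions, and elute by boiling in SDS sample buffer with 2 mM biotin. Blot input, unbound and eluate for HA. A good share of the full-length fusion in the eluate means that it is biotinylated and was just hard to see in total lysate. If little is captured but the three bands come down well, it simply labels itself poorly, which won't stop you identifying neighbors.

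The less likely alternative is that the bands are self-labeled fragments of the fusion. Any band larger than the fusion can't be one. For smaller ones, overlay a long, uncropped HA exposure, remembering that fragments can lose the tag. If they match, prepare a rapid TCA extract to stop proteolysis during lysis, and change the linker or tagged terminus only if they persist.

Otherwise, pass the strain on full-length expression, correct localization or function, and bait-dependent labeling, ideally with a known partner enriched. Then go to mass spec with at least three replicates each of bait and control. Expect plenty of Acc1, Pyc1, Pyc2 and Arc1 in every sample, since yeast biotinylates them naturally. If you later confirm a hit by making it the bait, your protein may be faint there too, which wouldn't rule out the pairing.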